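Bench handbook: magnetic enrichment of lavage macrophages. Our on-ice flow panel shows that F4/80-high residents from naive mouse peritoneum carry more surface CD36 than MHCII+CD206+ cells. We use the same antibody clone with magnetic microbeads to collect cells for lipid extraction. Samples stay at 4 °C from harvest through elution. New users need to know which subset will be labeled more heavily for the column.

1. Check the temperature. Cold staining can mislead for fatty acid uptake at 37 °C, where the dimmer MHCII+ cells gain surface CD36 within 20 minutes and take up more than residents. This procedure involves only cold surface binding, so that concern does not apply.

2. Rank subsets by background-subtracted CD36 intensity, because the beads encounter the same surface as the stain. Expect heavier labeling of residents.

3. Run the column as usual and check purity by flow, since dimmer cells can also be retained.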